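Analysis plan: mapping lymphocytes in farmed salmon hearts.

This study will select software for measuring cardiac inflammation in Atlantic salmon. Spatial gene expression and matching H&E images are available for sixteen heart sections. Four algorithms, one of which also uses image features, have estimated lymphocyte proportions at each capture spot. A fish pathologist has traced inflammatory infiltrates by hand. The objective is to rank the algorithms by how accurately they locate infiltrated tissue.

The reference labels will be audited before any ranking. Hand tracing can omit entire infiltrates, so scoring all untraced tissue as negative could place the most accurate algorithm below a less sensitive one. No general omission rate is established, and the audit will check for the problem in this material.

**Screening.** Untraced spots will be considered unverified, even in hearts with no tracings. Expression-only estimates will be displayed alongside an image-only lymphocyte score, averaged per spot by pixel overlap. Untraced areas high in both will be flagged.

**Sampling.** Candidates will be untraced spots whose estimate exceeds the section's third quartile by more than 1.5 interquartile ranges, calculated per algorithm and pooled over all four. Controls will comprise an equal number of randomly drawn other spots and a sample of traced spots.

**Blinded reading.** This is the decisive step. A second fish pathologist will receive spot-sized crops in random order, with group and predictions concealed, and rate infiltration as low (1), middle (2) or high (3). Grade 3 is prespecified as positive.

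**Inference.** A one-sided rank-sum test will assess whether candidates exceed random controls. Candidates that do so and resemble traced spots will indicate omissions, although nonsignificance against traced spots will not be presented as equivalence. Candidates resembling random controls will suggest algorithm errors, possibly from transcripts spreading out of adjacent lesions.

**Scoring.** AUROC and average precision will be calculated using the original tracings, after correcting individually read spots, and after removing disputed spots. Any change in ranking will leave the comparison unresolved. Should no reader be available, suspect sections will be identified and the removal analysis reported. Predictions alone will never change a label.

**Limitations.** Targeted sampling overlooks lesions missed by all four algorithms. The image-assisted algorithm may err in the same places as the reader, so its disputed detections will be confirmed with an independent lymphocyte marker where feasible.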